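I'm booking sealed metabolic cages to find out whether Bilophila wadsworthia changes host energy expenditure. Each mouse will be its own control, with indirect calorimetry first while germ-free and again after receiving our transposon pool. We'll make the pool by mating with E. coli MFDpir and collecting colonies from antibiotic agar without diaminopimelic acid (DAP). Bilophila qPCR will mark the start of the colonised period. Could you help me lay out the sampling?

Build the schedule around establishing what the mice carry in the second period. Animals given this kind of pool can have E. coli in their faecal DNA in spite of that selection. Your qPCR will not see it, and a before-and-after comparison captures the effect of everything that arrives between recordings.

1. Collect stool during the baseline to confirm sterility.

2. Before gavage, spread some of the actual dose on plates with and without DAP. Incubate them aerobically to exclude Bilophila, with MFDpir as the positive control. Postpone dosing if E. coli grows from the dose.

3. Plate each mouse's stool in the same way during the second recording. Identify any colonies and test them for pir.

4. If dose and stool are both clear, analyse the paired recordings and state the lowest count you could have detected.

Should E. coli appear, report that period as a mixed exposure. Its presence would not tell you how much, if at all, it affected energy expenditure. Reserve a second cage booking now, so that you can repeat any such result with pure Bilophila before claiming it.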